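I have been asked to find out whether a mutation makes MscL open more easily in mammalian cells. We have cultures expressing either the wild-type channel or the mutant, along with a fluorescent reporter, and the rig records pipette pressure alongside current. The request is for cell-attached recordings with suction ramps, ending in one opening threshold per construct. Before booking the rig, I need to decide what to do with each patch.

These patches stay attached to the cell, so the cytoskeleton probably resists stretch at first. Early ramps often give partial responses, bursts of small events whose threshold barely differs between variants. Repeated suction often brings out full responses, which are larger, less noisy and close sharply on release. If I trusted the first ramp and called the rest drift, I could nearly double a sensitive mutant's threshold and miss its effect. Pooling everything would dilute it.

So I need several full responses per patch. I will match pipettes at 6–10 MΩ, ramp through any flickers to about 150 mmHg, release, let the current recover and repeat. Ten cycles is a starting guess, and pilot recordings will fix the ramp rate, rest interval and maximum count.

With construct and pressure hidden, I will classify each sweep by waveform, rejecting any that fail to return to baseline. Threshold is the measured pressure at the first evoked current or clear slope change. I will average each class separately within patches and compare constructs on full responses, with cells as replicates. I will also report partial thresholds, cycles to conversion and the fraction never converting. A missing full threshold stays missing.

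Reporter-only cells get identical cycling and should show no comparable current. Plotting threshold against cycle will show whether full responses have settled, and excised patches should open near that settled value. For comparison with published tensions, I can use τ = γ + rP/2, with adhesion γ of 1.6–3.7 mN/m, tip radius r and suction P at 133 Pa per mmHg.

Those checks matter because the evidence is narrow, the cytoskeletal explanation is inferred, and the pressure ceiling may compress differences between partial thresholds. I would rethink repetition for an inactivating or tether-gated channel, and early responses might suit a question about undisturbed cells better.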